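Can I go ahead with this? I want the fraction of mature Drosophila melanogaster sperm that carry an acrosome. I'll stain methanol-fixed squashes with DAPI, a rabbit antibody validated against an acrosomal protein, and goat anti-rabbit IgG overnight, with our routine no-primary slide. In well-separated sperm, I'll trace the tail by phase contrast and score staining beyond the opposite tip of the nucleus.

Any present-or-absent score is vulnerable if the detecting reagent binds by itself at the place being scored, because negatives then become positives. Your cells do have such a place. Most tested goat and donkey IgG secondaries label the base of the mature sperm nucleus without primary, which can fake a centriolar signal.

But you are scoring the other end. The nucleus is roughly ten micrometers long, and tracing the tail tells you its orientation independently of the stain. A dot at the tail junction may well appear, including on your control slide, but it cannot be counted as an acrosome. Run the plan with your goat secondary, and score the tips as described.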